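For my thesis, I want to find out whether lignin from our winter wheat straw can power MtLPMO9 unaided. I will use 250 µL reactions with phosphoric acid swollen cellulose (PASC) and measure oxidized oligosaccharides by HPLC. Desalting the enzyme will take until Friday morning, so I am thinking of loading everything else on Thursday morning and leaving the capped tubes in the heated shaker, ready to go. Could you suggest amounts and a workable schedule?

Use Thursday to weigh out the lignin, but keep it dry until the enzyme is ready. When wheat-straw lignin is the only donor, leaving it with PASC for a day at 50 °C before MtLPMO9 goes in reduces the oxidized sugar you get, even in tubes that lose nothing. Your straw could look less useful than it is.

On Friday, add 2.5 mg lignin and 125 µg enzyme together to 5 mg PASC in buffer, for a final 250 µL. Incubate for 24 hours at 50 °C and 1100 rpm. If you include 1 mM ascorbate as a separate positive control, expect it to give more product than the lignin.

The effect of early loading differs between labs, so find out what it does at your bench. Load three reactions on Thursday as you proposed, and start them alongside three Friday reactions. Include enzyme-free blanks for both, and stop them all together. A deficit beyond the tube-to-tube variation means that early loading hurts. Use Friday assembly for your thesis unless the Thursday tubes do just as well or better.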